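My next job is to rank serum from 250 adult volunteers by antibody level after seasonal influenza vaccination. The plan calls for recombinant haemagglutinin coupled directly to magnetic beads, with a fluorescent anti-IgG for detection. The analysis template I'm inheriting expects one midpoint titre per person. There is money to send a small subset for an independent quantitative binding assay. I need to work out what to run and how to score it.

I shouldn't let the template choose my readout. For plasma from infected adults on Luminex beads with anti-His-captured SARS-CoV-2 spike, EC50 agrees weakly or not at all with an independent assay, while single-dilution signal and area under the curve agree well. The likely reason is that plateaus can differ by orders of magnitude and a midpoint ignores height. I have another antigen, direct coupling and vaccine sera, so I need to check whether that carries over.

I'll pick about 20 sera expected to range from weak to strong and send aliquots for the independent assay. I'll titrate them in duplicate, using eight fourfold dilutions from 1/25. Every well gets antigen-free beads to measure nonspecific binding. Every plate gets a titrated positive pool to track drift and allow calibration against a reference standard.

Next I'll overlay the curves without rescaling, because rescaling would hide the height differences I'm looking for. A shared plateau with mainly sideways shifts would make EC50 appropriate. If the strong sera just pile up at a bead or detector ceiling, I'll first try diluting them further.

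Each serum then gets three scores. One is EC50. Another is the area under the curve after subtracting empty beads, over an identical log-dilution range. The third is log(antigen-bead signal / empty-bead signal) at 1/100, a reasonable starting choice since more concentrated samples can add noise and risk prozone suppression, where excess antibody lowers the signal.

I'll compare each score with the independent results by Spearman correlation, leaving out poor fits and prozone-suppressed points. Clean EC50 fits that agree well would justify keeping the template. Any signal score will serve as a ranking, since twice the signal needn't mean twice the antibody.

I'll book the pilot first and score all 250 with the readout it supports.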